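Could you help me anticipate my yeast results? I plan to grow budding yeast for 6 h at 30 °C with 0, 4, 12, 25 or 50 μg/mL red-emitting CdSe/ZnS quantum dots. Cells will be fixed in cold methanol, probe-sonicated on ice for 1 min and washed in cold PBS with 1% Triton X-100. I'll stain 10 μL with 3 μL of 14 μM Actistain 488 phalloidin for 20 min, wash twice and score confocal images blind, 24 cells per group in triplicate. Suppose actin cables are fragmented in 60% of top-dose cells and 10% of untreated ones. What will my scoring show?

I start with what makes a cable visible: phalloidin must bind actin filaments that retain their native structure. Methanol fixes by dehydrating and precipitating proteins, which disrupts that binding site. Yeast cables are thin and faint even when well preserved, so I expect to lose them at every dose. The roughly 3 μM phalloidin is ample, but it cannot compensate for a damaged target.

A minute of probe sonication could further damage cells that have not been cross-linked. Could that manufacture a dose difference? It would require treated cells to be selectively fragile, and the damage would still have to be visible. General loss of staining is much likelier. The remaining green signal would be mostly haze, autofluorescence and irregular specks, easily mistaken for fragments.

I expect your scoring to miss the true 60% versus 10%. Treated and untreated cells will both be largely unscorable, or will both look disrupted if absent cables count as fragmented. I would fix with about 4% methanol-free formaldehyde added directly to the culture for 30–60 minutes, omit the probe sonication, permeabilise gently and confirm that untreated cells show clear cables before running the dose series.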